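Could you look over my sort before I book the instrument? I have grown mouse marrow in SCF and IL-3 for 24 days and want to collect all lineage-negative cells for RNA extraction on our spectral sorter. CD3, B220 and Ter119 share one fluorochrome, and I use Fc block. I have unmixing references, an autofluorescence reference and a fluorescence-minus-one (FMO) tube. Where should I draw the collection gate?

Draw it from an isotype tube. By day 24, mast cells probably dominate, and they bind antibodies nonspecifically, even after Fc block. The resulting broad, dim signal comes from real bound dye, so unmixing preserves it. Your FMO lacks those antibodies, and its gate would send many lineage-negative cells to waste.

1. Add FcεRIα in its own channel, plus CD11b and Gr-1 for myeloid cells.
2. Prepare the complete panel with each lineage antibody replaced by a control matched for isotype, fluorochrome and concentration.
3. Add heparin alongside Fc block to the sample, FMO and isotype tubes. Use the lowest dose that brings isotype staining near the FMO without dimming fresh marrow positives.
4. Set the gate above the dim isotype population, perhaps at its 99.5th percentile, and confirm that fresh marrow positives clear it.
5. Collect FcεRIα-positive and FcεRIα-negative cells separately, since the progenitors are among the latter.

The evidence is qualitative and these settings are unvalidated, so keep one isotype tube without heparin. Its dim events should be mainly FcεRIα-positive and more numerous than with heparin.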